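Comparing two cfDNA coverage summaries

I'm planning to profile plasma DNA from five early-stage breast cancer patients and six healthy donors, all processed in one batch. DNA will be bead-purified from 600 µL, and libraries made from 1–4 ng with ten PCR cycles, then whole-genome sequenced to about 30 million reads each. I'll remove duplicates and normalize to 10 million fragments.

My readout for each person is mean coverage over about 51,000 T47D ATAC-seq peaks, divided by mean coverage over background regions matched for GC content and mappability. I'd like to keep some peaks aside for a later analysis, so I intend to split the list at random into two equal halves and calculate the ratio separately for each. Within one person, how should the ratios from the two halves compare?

Let's start with what differs between the halves. They share the same plasma, purification, PCR and sequencing, and the normalization to 10 million fragments cancels within each ratio. Only the choice of peaks differs.

We might worry that the background fails to cancel everything. Matching GC content and mappability doesn't match copy number, blood-cell chromatin or the recovery of short fragments from open regions. Those can shift a person's ratio, but to separate the halves they would have to fall unevenly between two random sets of about 25,500 peaks. Even if true coverage varies by 30% from peak to peak, each half's mean is uncertain by only about 0.2%. A few extreme repeat pile-ups could do more, but ordinary blacklist filtering deals with those.

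Then we have counting noise. Ten million fragments of about 167 bp give roughly 0.5-fold coverage, so individual peaks are sparsely sampled. Assuming 500 bp peaks, however, each half spans about 13 Mb and collects roughly 50,000 fragments, giving about 0.5% noise. The low input shouldn't change this, since 1 ng holds about 300 haploid genomes, ample even after substantial library losses.

So we expect the two ratios to be nearly identical, typically within roughly 1% and occasionally 2% once background noise is included, with neither half consistently higher. That holds for patients and donors alike, and your split is sound. The agreement will reflect the precision of the measurement, though it won't independently validate a cancer signal, because both halves share each person's biases.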